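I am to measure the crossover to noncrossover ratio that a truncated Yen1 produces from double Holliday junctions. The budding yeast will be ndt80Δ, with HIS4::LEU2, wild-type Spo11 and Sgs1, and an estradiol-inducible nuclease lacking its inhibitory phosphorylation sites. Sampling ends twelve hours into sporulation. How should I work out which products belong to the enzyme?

The usual fear is that prophase kinases will keep Yen1 switched off, but this version has lost the sites they need.

More troubling is that I will be adding an activity to cells that are still making the same products. A background can be subtracted only if the treatment leaves it alone. If both draw on one supply, the background shrinks in the treated sample, and I take away too much.

Here the arrest stops progression, but Spo11 goes on breaking DNA. Many of the resulting young intermediates become noncrossovers, and my nuclease would probably cut some of them first. Subtracting an uninduced culture would then undercount its noncrossovers, so an unbiased enzyme could look crossover-specific.

I therefore need to let junctions form normally, stop new breaks, and only then induce. I'll build in REC104-FRB with the anchor-away background, so that rapamycin pulls this break-forming protein out of the nucleus. At 80–85% full synapsis, around seven hours, I'll add 1 µg/mL rapamycin, followed about an hour later by 4 µM β-estradiol. A pilot with rapamycin alone must show junctions and both products levelling off by then. My ratio will be crossovers gained over noncrossovers gained since induction, within the culture given both drugs.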